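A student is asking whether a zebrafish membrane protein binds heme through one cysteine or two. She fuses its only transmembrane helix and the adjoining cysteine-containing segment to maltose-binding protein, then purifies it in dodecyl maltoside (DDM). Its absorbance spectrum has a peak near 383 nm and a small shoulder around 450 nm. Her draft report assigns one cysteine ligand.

A heme spectrum reflects coordination in the detergent used, and detergent can dislodge a ligand while heme stays attached.

1. Why is her assignment premature? The shoulder could represent a partly disrupted two-thiolate site.

2. What should she do? She should purify one membrane batch in both DDM and fresh Triton X-100 (1% for solubilization, then 0.1%), blanking each with its own buffer. Distinct bands near 370 and 450 nm would suggest two thiolates and identify the detergent for testing mutants.

3. Would Triton alone suffice? No. Support for it is limited, so she should compare and report both.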